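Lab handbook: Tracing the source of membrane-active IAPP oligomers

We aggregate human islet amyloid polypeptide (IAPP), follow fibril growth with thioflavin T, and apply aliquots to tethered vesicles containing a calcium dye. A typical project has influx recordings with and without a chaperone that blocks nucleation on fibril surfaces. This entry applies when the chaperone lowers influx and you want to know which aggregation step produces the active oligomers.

Assign each population's origin from its timing, its response to seeds and a second inhibitor. A chaperone can neutralise oligomers after they form, so the most sensitive population may be primary.

1. Sample from early lag to plateau at several monomer concentrations. Compare reactions at their own half-times, because inhibition delays aggregation.
2. Separate populations by ions admitted per event, because pooling hides different origins.
3. Plot each against fibril mass. Secondary products should rise with fibrils, while a substantial earlier rise suggests primary formation.
4. Add about 2% seeds and confirm that the lag largely disappears. This bypasses primary nucleation, so secondary products should dominate.
5. Repeat with a chemically unrelated secondary-nucleation inhibitor, which is less likely to share any neutralising action.
6. Add the chaperone to preformed aggregates and count each population. Prompt loss reveals an effect after formation.

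Treat complete suppression as a warning, since covering fibrils should spare primary production. Name a pathway only when the tests agree. The evidence for this approach comes from Aβ42, so run every check for IAPP.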